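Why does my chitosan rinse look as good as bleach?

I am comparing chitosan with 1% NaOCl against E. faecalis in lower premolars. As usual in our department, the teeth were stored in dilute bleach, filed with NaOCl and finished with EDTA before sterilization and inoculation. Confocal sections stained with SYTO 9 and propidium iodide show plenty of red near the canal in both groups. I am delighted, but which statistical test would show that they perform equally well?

No test can establish that from these images, because the shared preparation could explain the resemblance. Bleach followed by EDTA can leave dentin porous enough to turn red with these dyes whether or not it contains bacteria. The effect tapers with distance from the canal, so even an inactive rinse could appear lethal. Extra washing or thiosulfate will not rescue those teeth.

Begin again with teeth that have never touched bleach, including in storage. File with saline, clear the smear layer with a short, sonically activated 17% EDTA rinse, and follow with ultrapure water.

Your NaOCl group may still earn an inflated red/total score from the treatment itself. Therefore, add bacteria-free roots for each complete rinse protocol, plus untreated infected and uninfected roots, all viewed under the same conditions. Published support for this artifact is slim, and these controls let you judge it yourself.

Inspect closely, ignoring red rings and intertubular glow, until your scoring finds practically no dead bacteria in the bacteria-free roots. Then compare lumen-subtracted kill areas and remaining green cells at equivalent root levels, as exploratory measures. If you cannot tell the signals apart, acknowledge the confounding and test equivalence by culture, with a margin chosen beforehand.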